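To measure how well a peptide replaces a receptor's missing end, researchers count the cells that fuse through the repaired receptor. A schedule suited to the intact receptor makes the repair look poor, probably because the shortened form engages slowly. A long preincubation with peptide reveals much more activity.

Maize breeders can err in the opposite direction. A line that resists fungal contamination at the standard screening temperature may be no better than a susceptible line in greater heat, probably because its defences weaken. In both cases, a gap between candidates depends on a setting that favours one of them.

**Exercise**

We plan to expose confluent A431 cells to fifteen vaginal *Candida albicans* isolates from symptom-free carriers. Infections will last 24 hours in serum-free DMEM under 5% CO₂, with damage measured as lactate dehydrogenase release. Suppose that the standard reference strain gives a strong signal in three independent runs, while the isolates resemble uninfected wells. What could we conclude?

**Solution**

Strains with different histories are being judged in a single environment, so a low score could mean either low capacity or a poor fit to that environment. The medium is our equivalent of the schedule and the screening temperature. The unusually filamentous reference is the favoured candidate. Damage depends on hyphae, which most vaginal isolates form poorly in serum-free DMEM. We could conclude only that these isolates do little damage in that medium. Calling them harmless, or using the result to explain the carriers' lack of symptoms, would be unjustified.

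Repeat in serum-free, phenol red-free RPMI-1640, which is known to support filamentation in most such isolates. Starve the monolayers of serum overnight in RPMI, then add one yeast per 100 cells, or 500 per 50,000, for 24 hours. Inspect for hyphae, subtract the uninfected background, and compare isolates across independent runs, expecting typically 10–30% of the reference's damage.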